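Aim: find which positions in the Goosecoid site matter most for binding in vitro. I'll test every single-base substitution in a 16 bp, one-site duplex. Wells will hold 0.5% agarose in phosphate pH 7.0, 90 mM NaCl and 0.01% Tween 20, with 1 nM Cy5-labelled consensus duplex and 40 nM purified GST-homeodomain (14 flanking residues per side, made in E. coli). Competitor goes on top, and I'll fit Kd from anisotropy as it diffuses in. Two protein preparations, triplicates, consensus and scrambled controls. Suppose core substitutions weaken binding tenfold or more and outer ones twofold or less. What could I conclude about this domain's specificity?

The component most likely to do more than its intended job is GST, which is larger than the homeodomain and dimerises. To distort the map, it would have to affect some sequences differently from others, because a uniform change in affinity cancels when each Kd is divided by the consensus value. The flanking residues provide spacing from the binding surface, and a free 16 bp duplex with one site gives a dimer no second site from which to gain avidity. The extra mass mainly improves the anisotropy change. A fivefold or greater distortion confined to core positions is therefore unlikely.

Cy5 can stack on a duplex end or touch the protein, altering the reference probe's affinity. However, the variants are measured as unlabelled competitors against that same probe, with unlabelled consensus as the benchmark, so this effect also largely cancels.

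The remaining question is whether the medium changes the concentrations assumed by the fit. Pores in 0.5% agarose are roughly hundreds of nanometres wide, compared with a duplex about 5 nm long, and equal-length variants should diffuse almost identically. Tween limits protein loss to the well, while phosphate and 90 mM NaCl keep the duplexes paired at room temperature and moderate nonspecific binding. Protein at 40 nM can take up an appreciable share of a tight competitor, so the fit should use the full competitive mass balance, as is normal for this measurement. None of these should create a contrast between core and flanks.

The result would support the conclusion that this domain's specificity in vitro lies mainly in the core, expected to be TAATCC-like. Core substitutions cost roughly 1.4 kcal/mol or more, and outer ones roughly 0.4 kcal/mol or less. That conclusion applies to single changes in this sequence background and buffer, and does not establish that effects add together or predict occupancy by full-length Goosecoid in cells.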